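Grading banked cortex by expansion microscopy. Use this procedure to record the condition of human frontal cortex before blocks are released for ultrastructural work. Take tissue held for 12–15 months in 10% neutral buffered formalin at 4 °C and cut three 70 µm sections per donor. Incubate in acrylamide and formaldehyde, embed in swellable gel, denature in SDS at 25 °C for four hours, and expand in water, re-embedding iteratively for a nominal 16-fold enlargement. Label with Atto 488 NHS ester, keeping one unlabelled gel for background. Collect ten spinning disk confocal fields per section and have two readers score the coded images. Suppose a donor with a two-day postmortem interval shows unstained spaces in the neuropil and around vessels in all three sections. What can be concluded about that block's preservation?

Let's ask what can leave a gap in this image. The NHS ester labels protein, so a dark space is simply somewhere protein is sparse. Two days after death we expect swollen astrocyte processes, vacuoles and perivascular clearing, so real damage is plausible.

But could we have made gaps ourselves? Tissue expands evenly only if its protein network has been loosened enough to follow the gel. Ours has spent over a year crosslinking in formalin, and we give it four hours of SDS at 25 °C. Loosening such tissue normally takes strong heat, roughly 70–95 °C, or protease digestion. We should therefore expect it to resist swelling, expand unevenly and split, particularly where stiff vessel walls meet neuropil. At a nominal 16-fold enlargement that is a large effect, in exactly the places we are scoring. All three sections share the treatment, so their agreement doesn't help, and the unlabelled gel only measures background.

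So we can't grade this block as poorly preserved from these images. The spaces probably include expansion tears, possibly on top of real postmortem change. We should hold the block and repeat with hot denaturation, validated on similarly stored cortex with a short postmortem interval, comparing the same fields before and after expansion. Electron microscopy of adjacent unexpanded tissue would show whether the spaces were already there.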